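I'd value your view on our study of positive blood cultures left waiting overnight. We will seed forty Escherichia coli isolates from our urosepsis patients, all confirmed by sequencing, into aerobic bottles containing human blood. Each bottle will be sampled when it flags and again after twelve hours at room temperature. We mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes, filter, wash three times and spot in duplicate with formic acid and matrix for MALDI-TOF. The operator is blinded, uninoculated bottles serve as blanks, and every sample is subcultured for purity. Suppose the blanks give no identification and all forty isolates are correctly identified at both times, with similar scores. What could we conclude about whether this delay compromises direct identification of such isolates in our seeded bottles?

A bottle that flags with E. coli typically holds around a hundred million to a billion organisms per milliliter, while a good MALDI spot needs something like a hundred thousand to a million. Your sample leaves ample room for losses during filtration. Further growth overnight could compensate for some deterioration in the cells, but that would be part of what happens in a waiting bottle, and your question is whether identification still works.

The lysis step deserves a look because older cultures may be more acidic or more fragile. After mixing, you have 0.2% detergent and about 130 mM CAPS, which should keep the mixture alkaline against the acid likely to accumulate. The exposure lasts only two minutes. More decisively, inadequate blood lysis or serious bacterial loss would appear as poorer scores or failed identifications at twelve hours, and you see neither.

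Could the correct answers be spurious? With every isolate belonging to one species, carryover would produce the expected name. However, blanks that give no identification argue against contaminated reagents or routine carryover, and stray traces would hardly produce good spectra in all eighty samples. Sequencing establishes the identities independently, subculture checks for mixed growth, and blinding guards against extra effort on the delayed samples. Sampling each bottle twice also removes differences between isolates from the comparison.

The remaining uncertainty comes mainly from the sample size. Duplicate spots do not increase the number of independent isolates, and no failures in forty gives a one-sided 95% upper bound of about 7% on the failure rate. You could therefore miss an occasional problem, although the similar scores give no hint that samples are approaching failure.

I would go ahead as planned. With those results, you could conclude with good confidence that twelve hours at room temperature caused no detectable loss of direct identification for these urosepsis E. coli isolates in your seeded aerobic bottles, using this preparation. Report the forty paired successes with that bound, and the conclusion needs no additional experiment.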